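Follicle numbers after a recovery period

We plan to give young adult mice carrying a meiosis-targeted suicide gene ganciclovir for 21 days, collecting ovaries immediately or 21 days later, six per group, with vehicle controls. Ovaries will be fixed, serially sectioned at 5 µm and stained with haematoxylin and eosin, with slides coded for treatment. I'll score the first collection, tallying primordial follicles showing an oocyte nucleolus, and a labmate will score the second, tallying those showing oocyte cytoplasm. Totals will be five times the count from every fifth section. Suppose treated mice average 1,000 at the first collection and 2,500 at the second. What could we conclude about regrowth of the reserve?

If you reported regrowth and it proved wrong, I would look first at the change in counting rule. Coding slides protects against treatment bias, and ganciclovir versus vehicle could look sensible within each collection, while the two collections were still being measured on different scales.

Multiplying by five assumes that each follicle can be scored in just one section. A nucleolus, roughly 2 µm across, appears in one or occasionally two 5 µm sections. A primordial oocyte, roughly 12–15 µm across, shows cytoplasm in about three or four. Your labmate would therefore count roughly two to three times as many follicles from identical ovaries, which is enough to explain the entire 2.5-fold rise.

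Ordinary observer disagreement or misidentified cells could add error, perhaps tens of percent, but would be unlikely to produce that increase alone. The main problem would remain even if you both scored perfectly.

You couldn't conclude that the reserve regrew, and these numbers are about what an unchanged reserve would give. Check the vehicle groups across collections: they should stay level or decline slightly with age, so a similar rise would expose the artefact. Expressing treated counts relative to their own collection's controls would largely cancel it. Better still, recode and mix all the slides, then recount using the nucleolus rule, with one scorer or both sharing each group equally. Regrowth would be supported only if treated counts still rose and the deficit relative to age-matched controls narrowed.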